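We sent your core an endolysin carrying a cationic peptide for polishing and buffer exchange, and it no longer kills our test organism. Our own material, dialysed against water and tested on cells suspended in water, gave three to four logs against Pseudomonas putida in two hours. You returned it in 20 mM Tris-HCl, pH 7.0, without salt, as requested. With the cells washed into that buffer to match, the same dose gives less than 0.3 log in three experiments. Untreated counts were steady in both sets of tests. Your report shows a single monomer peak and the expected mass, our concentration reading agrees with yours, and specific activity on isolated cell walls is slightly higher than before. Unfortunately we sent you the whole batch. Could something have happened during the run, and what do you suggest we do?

Damage during the run is unlikely given those results. The likeliest cause is the switch from water to Tris: even without salt, near-neutral Tris can mask a fusion's killing. Its nearly 20 mM ionic strength may weaken peptide binding and reduce osmotic stress, but buffer identity and pH can matter too.

- Dialyse an aliquot against water, recheck its concentration and repeat your original assay.
- In parallel, test both stocks on cells in water, in 2, 5 and 20 mM Tris at pH 7.0, and in 20 mM Tris and HEPES, each at pH 7.4 and 8.0 at assay temperature. Count at two and six hours, with untreated controls, allowing for Tris added with the enzyme.
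- If killing returns, the batch is fine, but its activity depends on conditions, so test your intended application separately. For buffered work, use whichever buffer works. Failing that, try adding 0.5 mM EDTA, with an EDTA-only control.

If nothing restores it, polishing may have removed something that contributed to killing, so test any retained side fractions or a fresh unpolished prep.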